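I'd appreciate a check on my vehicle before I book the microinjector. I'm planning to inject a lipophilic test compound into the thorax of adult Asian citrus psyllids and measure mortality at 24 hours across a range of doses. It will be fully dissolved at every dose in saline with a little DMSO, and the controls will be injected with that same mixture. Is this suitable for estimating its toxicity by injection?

Yes, your vehicle suits this route. Lipophilic insecticides can seem inactive against psyllids when applied without surfactant as surface droplets or leaf residues, which is why contact assays get 0.01% Tween-80 by default. Your needle delivers dissolved compound inside the insect, so the dose neither dries on a waxy surface nor has to cross one. You have no need to add a surfactant.

Keep the injection volume and DMSO concentration equal across doses and controls. Go ahead with your mixture, and report the result as injected toxicity with the vehicle stated.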